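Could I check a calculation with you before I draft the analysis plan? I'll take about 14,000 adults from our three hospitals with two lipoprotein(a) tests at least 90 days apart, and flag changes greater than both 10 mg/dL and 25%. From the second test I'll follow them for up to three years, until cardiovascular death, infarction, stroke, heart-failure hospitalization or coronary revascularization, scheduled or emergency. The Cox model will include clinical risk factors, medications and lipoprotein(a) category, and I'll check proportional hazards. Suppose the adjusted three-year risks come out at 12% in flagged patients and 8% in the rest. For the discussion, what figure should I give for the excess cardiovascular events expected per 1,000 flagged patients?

Let's put the two risks on the board. Among 1,000 flagged patients, 12% gives us 120 who reach the endpoint within three years. At the comparison risk of 8%, we would expect 80. Before we use the difference, we should check what those numbers count.

Our endpoint includes scheduled revascularization, which depends partly on a clinician's decision. A changing lipoprotein(a) result could prompt imaging and then a stent, or the repeat test could be part of a work-up already under way. How much would that have to contribute? Suppose, purely for illustration, that scheduled procedures make up a quarter of the comparison events, or 20 per 1,000. They would have to triple to explain the whole gap. That seems unlikely after adjustment, because such procedures are driven mainly by symptoms and anatomy. A smaller contribution is plausible, but those procedures still belong to the endpoint we defined. They affect how we describe the excess, and a secondary analysis without them would show how much carries over to spontaneous events.

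We also lose some patients to non-cardiovascular death, and treating them as censored slightly inflates Cox-derived risks. If roughly 5% died that way over the three years, both risks and their difference would be overstated by only a few percent of their values, or about one patient per 1,000 in the difference. That is within rounding.

So we can give about 40 additional patients with a first composite cardiovascular event per 1,000 flagged patients over three years, with a confidence interval and with both risks standardized to the flagged group's covariates. We should state that the composite includes scheduled revascularization, and describe the excess as associated with a large change, since we have not shown that stabilizing lipoprotein(a) would prevent it.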